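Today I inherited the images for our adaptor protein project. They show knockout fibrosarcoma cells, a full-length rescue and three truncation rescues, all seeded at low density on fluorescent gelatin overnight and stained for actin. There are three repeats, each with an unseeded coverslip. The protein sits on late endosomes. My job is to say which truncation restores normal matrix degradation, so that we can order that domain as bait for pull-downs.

I first need to decide what counts as restored. An endosomal protein could affect protease released on vesicles, which digests gelatin away from the cell. That activity can shift far more than digestion underneath. A truncation might therefore look rescued in an under-cell score, or nearly rescued in a pooled one, and send us after the wrong domain.

I will threshold actin, fill the holes and assign every spot, blind, to inside or outside the mask. For each line I want the percentage of cells with underlying spots, inside spots divided by degrading cells, and outside spots divided by field area minus mask area. The unseeded coverslips will give my false-spot level. I must also confirm equal densities and times, since more cells would release more enzyme.

Outside spots might just mark where cells have been, so I will film the lines on this gelatin. If the spottier lines are no faster, travel is an unlikely cause, although calling it secretion will need conditioned-medium evidence. I will choose the bait by rescue in both compartments.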